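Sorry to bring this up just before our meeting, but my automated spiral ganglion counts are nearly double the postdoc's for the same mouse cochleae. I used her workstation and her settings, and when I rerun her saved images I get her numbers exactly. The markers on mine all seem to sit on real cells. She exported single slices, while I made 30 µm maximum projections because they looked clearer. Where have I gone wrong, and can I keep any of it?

The projections are almost certainly the cause. Mouse spiral ganglion somata are only about 10 to 15 µm across, so a 30 µm projection collapses two or more layers into the same area. Your markers are on real cells, but you sampled more tissue than she did. Reproducing her numbers shows that the software and settings are fine.

You can keep the original stacks, the settings and probably your outlines, after checking that they fit the chosen slice. Export single slices using her selection rule, check that pixel size and optical thickness match, and rerun them. If you saved only projections, look for the raw files on the microscope computer before reimaging. Don't halve your counts or pool them with hers, because overlap hides more cells in dense ganglia than in sparse ones.

If you have ten minutes, count the middle slice of two or three stacks. The numbers should fall close to hers. If they stay high, compare your outlines and image scaling on the same slice.

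At the meeting, you could say: "My counts are higher, most likely because I used 30 µm projections and she used single slices. I can reproduce her numbers on her images, and I'm rerunning mine the same way."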